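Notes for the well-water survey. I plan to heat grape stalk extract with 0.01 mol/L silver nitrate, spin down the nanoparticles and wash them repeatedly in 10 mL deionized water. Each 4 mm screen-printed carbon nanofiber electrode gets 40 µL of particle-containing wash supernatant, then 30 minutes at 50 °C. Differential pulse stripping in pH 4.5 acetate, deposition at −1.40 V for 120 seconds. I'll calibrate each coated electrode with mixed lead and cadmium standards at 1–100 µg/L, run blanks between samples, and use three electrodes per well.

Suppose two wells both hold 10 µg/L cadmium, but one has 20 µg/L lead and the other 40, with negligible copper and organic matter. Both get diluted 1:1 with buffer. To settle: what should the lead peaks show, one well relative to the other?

The lead peak measures the current from reoxidizing metal collected during deposition, so at fixed time and stirring it follows the available lead concentration. After dilution you have 10 and 20 µg/L lead, each with 5 µg/L cadmium. Both are within your calibration range, and such light loading is unlikely to saturate the surface.

Could something else supply or hide that peak? Cadmium strips roughly 0.2–0.3 V more negative and is equal in both wells, while silver oxidizes well positive of lead. Copper and organic matter, the usual suppressors, are negligible. With no lead you would see only baseline or a small reagent peak, which your blanks will reveal.

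The coating deserves a thought too. Drying the drop could rearrange the nanofibers, and the wash supernatant may deliver little silver. However, water at 50 °C is mild treatment for carbon, and any fixed change in sensitivity is absorbed by calibrating each coated electrode. To distort the comparison, the response would have to shift substantially between calibration and samples. Even with no silver present, the carbon would collect lead and give a peak, so you would need an uncoated comparison only to claim that the particles improve the sensor.

The 40 µg/L well should give about twice the blank-corrected lead peak of the 20 µg/L well on the same electrode, at essentially the same potential. Across electrodes, compare calibrated concentrations, which should read about 20 and 10 µg/L in the cell, or 40 and 20 after correcting for dilution.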